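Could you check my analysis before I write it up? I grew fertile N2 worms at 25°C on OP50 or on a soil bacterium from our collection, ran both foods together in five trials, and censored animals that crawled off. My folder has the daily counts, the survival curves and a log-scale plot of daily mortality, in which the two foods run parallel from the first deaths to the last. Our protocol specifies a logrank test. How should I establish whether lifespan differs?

A survival test's sensitivity depends on the ages at which mortality differs. When a food changes only early deaths, as *E. coli* diets often do at 25°C, later deaths dilute the logrank signal, and an early-weighted Wilcoxon test should be prespecified. Your parallel log-mortality lines indicate a constant mortality ratio, which is where logrank works best.

Follow your protocol. With R's survival package, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 0)`. Report that result with the difference in Kaplan-Meier mean lifespan and its confidence interval.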